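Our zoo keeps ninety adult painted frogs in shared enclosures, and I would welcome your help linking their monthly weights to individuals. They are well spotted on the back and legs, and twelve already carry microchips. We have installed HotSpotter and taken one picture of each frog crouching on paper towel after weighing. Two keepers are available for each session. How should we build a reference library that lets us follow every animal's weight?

Build the library from new pictures in which each frog is briefly submerged while a second keeper holds its ankles and gently extends its hind legs. Use that same pose at every weighing.

Your present pictures hide the spots inside the folded legs. They will also contain small shadows from muscles and uneven skin, which persist after drying and shading and give HotSpotter misleading features. Water takes away most of that shading and the sheen. You still need the hold, because a paddling frog presents its legs differently in every frame.

1. Wash off substrate in a separate rinse tub.
2. Prepare a plain tub with clean, amphibian-safe water at enclosure temperature, just deep enough to cover the frog. Change it when you see debris or bubbles.
3. Lower the frog in with its back up. Guide the legs backwards without rotating them or pulling them straight, and leave the lower-leg spots in view.
4. Screen off direct lamplight and disable the flash. When the surface is flat, photograph the entire frog with the lens pointing squarely at its back.
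5. Keep the clearest shot. Skin can lighten or darken between monthly sessions, so store several exposure curves and use the one that best reveals the spots.
6. Turn all images the same way and select the body with the legs. Leave a keeper's fingertips in if removing them would cost pattern.

This approach rests on within-season matching of agile frogs, so use your chipped animals to check it for your species and over longer intervals. Search their later photographs against the full library, with one reference each, and record the proportion whose correct match falls below ranks 1, 10 and 20. Set your visual shortlist accordingly, remembering that twelve animals give only a rough guide. Examine misses for features on shadows or background, and occasionally withhold a frog's reference to see whether keepers accept a wrong match.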